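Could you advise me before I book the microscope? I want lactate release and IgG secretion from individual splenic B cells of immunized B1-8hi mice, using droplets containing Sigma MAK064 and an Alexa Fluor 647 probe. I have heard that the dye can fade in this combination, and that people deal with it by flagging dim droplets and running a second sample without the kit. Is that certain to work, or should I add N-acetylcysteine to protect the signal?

Flag the faded droplets and take population IgG from a parallel kit-free run. You can rely on the IgG assay alone, but flagging will not recover secretion rates from affected cells. Expect roughly 10–60% of occupied droplets to fade within an hour, depending on immunization and timing.

Start by imaging the probe in three mixtures: cells with kit, cells without kit, and kit with added lactate but no cells. Include your most activated samples. If the cell-free mixture fades too, try another dye or kit and retest on live cells. If only cells with kit fade, proceed as follows.

1. Take images about ten minutes apart. Empty droplets serve as photobleaching controls, although they will not reveal this effect.
2. Follow the intensity of each entire droplet, I, since the bead-to-droplet ratio can hide lost dye.
3. Before calculating secretion, compute loss (%) = 100 × (first I − lowest subsequent I) / first I.
4. Flag anything above the median loss plus three standard deviations of occupied, kit-free droplets. Derive this cutoff yourself, expecting about 10%.
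5. Examine flagged droplets for tracking errors, and report the fraction flagged in each condition.

Retain flagged cells for lactate, because removing them shifts the sample toward lower release. Enter their IgG as unmeasurable, never as zero. The unflagged secretors cannot stand in for the population: they tend to include a greater share of very high producers than a kit-free run, although the kit itself could contribute by altering secretion or the detection of weak secretors.

Oxidation is the likely cause, and N-acetylcysteine is an optional diagnostic, used at 10 mM during staining and 20 mM in the cell suspension. Use an identical probe with and without it, or the dye's form could explain any difference. It may disturb both the cells and the lactate chemistry, so leave it out of your measurement runs.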